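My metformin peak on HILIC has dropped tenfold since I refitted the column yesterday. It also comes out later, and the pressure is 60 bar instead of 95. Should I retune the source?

No, leave the source alone. You most likely have a leak at the column inlet fitting. Lower pressure and later elution together suggest that only about two thirds of the flow is passing through the column, and some of each injection is escaping with the rest.

With the pump running, hold a dry tissue against each fitting you touched. Acetonitrile evaporates so quickly that you may find only a cold nut or a white buffer crust. Check the outlet and source connections too, since a tenfold loss is more than the missing flow alone would explain.

Stop the pump, let the pressure fall, and remake the connection with the tubing pushed fully home as you tighten. Replace worn PEEK fittings and recut damaged PEEK tubing square. A steel ferrule swaged in another port may never seat properly, so use a fresh ferrule and tubing instead of more force. Check the column's flow arrow while you're there.

If everything is dry, collect the column effluent in a small covered cylinder for five to ten minutes. A short volume means a leak further upstream or poor pump delivery, so purge both channels, close the purge valve fully, and watch for pressure ripple from air or a sticking check valve. If the volume is right, confirm the method's flow rate, the column and the solvent lines. Too much acetonitrile also lowers pressure and delays metformin, so reprime the aqueous line and remake the mobile phase if in doubt.

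Once you're back near 95 bar, equilibrate for at least 30 column volumes and inject a standard three times. If retention recovers but the area stays low, check whether the probe was knocked, then infuse metformin to see whether the source needs any attention.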